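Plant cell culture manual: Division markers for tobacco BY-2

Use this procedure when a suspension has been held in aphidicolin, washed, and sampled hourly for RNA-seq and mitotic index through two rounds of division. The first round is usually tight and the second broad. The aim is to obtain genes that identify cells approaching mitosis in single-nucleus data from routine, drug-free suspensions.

1. **Consider both rounds before choosing samples.** The tightest wave need not have normal expression. In cold-shocked Dictyostelium, centering on the first division can reverse a signature, and the approach to the second (5–7 hours, against growth at 3) better matches unperturbed cells. That evidence is limited, and neither the hours nor the outcome can be assumed for tobacco.

2. **Sort varying genes by their hour of highest expression.** RNA can peak before visible division, so mitotic index alone may misplace the window.

3. **Find division and growth markers by clustering the drug-free nuclei.** These provide a standard unaffected by arrest.

4. **Let those markers choose the hours.** Test their overlap with each hourly group hypergeometrically, against genes detected in both datasets. If the first round matches poorly, use the lead-up to the second, even when early genes have mitotic annotations.

5. **Retain genes peaking in that window and significantly above the growth-matched reference.** This excludes general growth transcripts.

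6. **Confirm with an independent mitotic reporter.** Reusing the clusters as validation would be circular.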